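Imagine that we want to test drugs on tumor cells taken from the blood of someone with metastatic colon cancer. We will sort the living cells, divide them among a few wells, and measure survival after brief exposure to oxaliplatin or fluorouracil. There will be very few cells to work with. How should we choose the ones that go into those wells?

First, stop rejecting cells for carrying CD45. In this disease some of them are real tumor cells, and the customary gate leaves them untested. You can win some back by labeling leukocytes with CD3, CD14, CD16, CD19, CD20 and CD56 together. Take live, EpCAM-positive cells without that label, and use CD45 just to group them.

Even those lineage markers appear on tumor cells in some cancers, so reserve the labeled EpCAM-positive events separately. Image each fraction, ideally check copy number in spare cells, and run your drugs on those that hold up as tumor.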